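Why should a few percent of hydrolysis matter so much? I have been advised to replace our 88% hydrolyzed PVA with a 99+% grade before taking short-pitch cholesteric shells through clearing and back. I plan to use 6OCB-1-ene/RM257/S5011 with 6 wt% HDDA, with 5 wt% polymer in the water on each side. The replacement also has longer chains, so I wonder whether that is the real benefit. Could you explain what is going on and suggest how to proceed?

The dependence on hydrolysis is clear, but its mechanism is unsettled. In 5 wt% PVA that is 80–89% hydrolyzed, your kind of shell survives heating and bursts within seconds of becoming cholesteric again. With 98% or 99+% material it stays intact. This holds at both low and high molar mass, so longer chains alone will not save it.

One possibility is that residual acetate groups, far more plentiful in your present grade, mix into the isotropic liquid crystal and are pushed out as order returns, leaving bare patches. Another is that a change in anchoring creates elastic stress. You would choose the same polymer under either explanation.

The switch largely or entirely suppresses the focal conic domains that form near clearing. Also expect the reflection color to come back with an irregular texture.

Dissolve 99+% hydrolyzed PVA (85–124 kg/mol) in hot water at 5 wt% and use it for both aqueous phases. Measure your clearing range, make the shells while cholesteric, warming if necessary to about 10 °C below clearing, and anneal at that temperature for about 12 hours. Then approach clearing at 0.3 °C/min and, once they are fully isotropic, cool at 3 °C/min to 25 °C.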